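Must a heavier protein run separately on a gel? On native gels, charge and shape can offset mass, so the enzyme SOD1 fused to green fluorescent protein lands almost on top of mouse cells' own SOD1. Both activities are then assigned to the fusion, whereas a tdTomato tag pulls them apart. A separation can only distinguish molecules that differ in what it responds to.

**Exercise**

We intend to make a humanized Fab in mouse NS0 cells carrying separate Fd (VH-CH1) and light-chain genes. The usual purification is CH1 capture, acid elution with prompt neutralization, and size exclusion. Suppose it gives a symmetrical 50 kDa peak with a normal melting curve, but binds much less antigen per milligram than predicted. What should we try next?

**Solution**

The milligrams are defined by a size window, and whatever shares a window is added to the product's account. The peak is our overlapping band, and an Fd homodimer could be its second resident. Host SOD1 adds activity, whereas this dimer would add inactive protein, so sound Fab would seem damaged and we might waste weeks on gentler elution.

Some humanized heavy chains avoid BiP, the chaperone that should retain them, and are secreted by CHO cells as disulfide-linked pairs despite light-chain expression. Neither CH1 binding, size nor melting distinguishes these from Fab. To test that suspicion in NS0, look for the calculated Fd–Fd mass by non-reduced intact LC-MS. If it is there, increase light-chain expression or try light-chain affinity capture, which should let the dimer flow through. Then measure intact mass and binding per milligram again.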